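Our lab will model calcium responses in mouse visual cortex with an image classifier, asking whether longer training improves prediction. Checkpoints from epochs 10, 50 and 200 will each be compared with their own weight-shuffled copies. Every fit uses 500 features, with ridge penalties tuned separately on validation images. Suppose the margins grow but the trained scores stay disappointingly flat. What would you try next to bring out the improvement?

Many would suspect unequal regression flexibility, but you have matched feature counts and tuned each penalty. What catches my attention is a reference that changes along with the thing being assessed. A gap can then widen just because the reference deteriorates. Weights commonly grow during training, and jumbling larger weights probably drives more units out of their responsive range, erasing stimulus information.

Flat trained scores with growing margins would mean that your shuffled copies were getting worse, and there might be no improvement to bring out. Whether information loss is responsible would need testing, as the evidence is from auditory models and your classifier's activations and normalization may behave differently.

I would give all checkpoints one common control: the architecture as its default initializer creates it, averaged over several seeds. Preserve the image preprocessing, but make sure no trained weights or running normalization statistics get loaded. Fit a linear model to the preprocessed pixels too, with the same feature reduction and response window. Early untrained layers should do roughly as well or better, and if they do much worse, examine them for silent or saturated units. With that check passed, credit longer training only with growth in the margin over this common control.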